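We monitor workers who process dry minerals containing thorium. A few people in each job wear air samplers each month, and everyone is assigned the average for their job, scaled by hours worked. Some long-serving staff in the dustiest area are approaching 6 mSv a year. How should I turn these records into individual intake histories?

Such records come from samplers that can miss coarse dust, averages that hide individuals, and assumed breathing rates. Verify all three, because intakes could be severalfold higher than recorded.

For your most exposed staff, also measure thorium in repeated 24-hour urine samples by ICP-MS, provided the predicted signal is detectable above diet. Subtract the background in unexposed controls. Divide by the excretion that ICRP Type S models predict for 1 Bq/day over their service. Compare this intake with air estimates for those years, investigating and reassessing wherever disagreement persists.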